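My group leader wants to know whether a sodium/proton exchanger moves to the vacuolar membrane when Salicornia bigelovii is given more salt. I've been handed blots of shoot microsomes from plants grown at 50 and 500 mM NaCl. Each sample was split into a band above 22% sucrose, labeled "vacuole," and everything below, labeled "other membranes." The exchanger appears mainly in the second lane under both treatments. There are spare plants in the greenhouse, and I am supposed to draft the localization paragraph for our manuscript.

I need to map the tonoplast marker across a continuous gradient before assigning this exchanger anywhere. Those labels assume that tonoplast floats on 22% (w/w) sucrose, or 1.09 g/mL. In this plant's shoots it bands closer to 26–31%, or 1.11–1.13 g/mL, so a vacuolar protein would land mostly in "other membranes." The density is approximate and could depend on preparation, so I'll measure it for both treatments.

1. I'll measure sap osmolality in each set of plants and match the grinding buffers with sucrose. EDTA and magnesium must stay the same, or ribosome retention could shift the endoplasmic reticulum and mimic relocation.
2. Fresh microsomes will go onto 20–45% sucrose for roughly 14 hours at 4°C and 100,000 × g.
3. I'll take twelve equal fractions per tube and get the weight percent of sucrose, w, by refractometry. Density at 20°C is about 0.998 + 0.0038w + 0.000017w² g/mL.
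4. I'll probe all of them for the exchanger, V-ATPase for tonoplast, P-type H⁺-ATPase for plasma membrane and PsbA for thylakoids. Endoplasmic reticulum and mitochondria need markers too, as they may overlap the denser fractions.
5. I'll plot each protein's share of its total against density, and examine signal per milligram as well. Enrichment alone could make a tiny light band look like the main vacuolar pool.
6. To compare treatments, I'll pool each tonoplast peak or trap it between steps just lighter and denser than it.

If I can't get overnight rotor time, I can try 22–24% over 32–34% for two to three hours at 100,000 × g. That shortcut is untested, so I'd collect the interface but also assay the top band and pellet. Any transport follow-up needs vesicles spared from carbonate and urea, with bafilomycin-sensitive quenching that ammonium reverses.

The paragraph has to wait. An exchanger profile that follows V-ATPase more closely at high salt would support relocation, but where markers overlap I'll need microscopy to decide.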